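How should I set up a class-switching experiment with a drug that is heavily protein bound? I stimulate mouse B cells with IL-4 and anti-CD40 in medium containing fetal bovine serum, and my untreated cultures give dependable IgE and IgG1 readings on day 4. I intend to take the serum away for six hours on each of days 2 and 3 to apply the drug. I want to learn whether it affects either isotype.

Replace the glucocorticoid that leaves with the serum. It acts directly on B cells to favor IgE, apparently by strengthening CD40 signaling through NF-κB. Even two brief absences depress IgE, although the stimuli remain and IgG1 looks healthy. A vehicle control alone would share that deficit and conceal it.

Begin by making treatment medium with corticosterone or dexamethasone at 100 ng/mL. Neither adds protein. Retain 2-mercaptoethanol and the stimuli, for which 5 ng/mL IL-4 and 0.5 µg/mL anti-CD40 are suitable following two days at double strength. End each exposure by washing the cells back into serum. B-27 is effective because it includes corticosterone, but its albumin may sequester your drug. Lipid mixes, progesterone and triiodothyronine are not established substitutes.

Then calibrate without drug. From every mouse, prepare wells that always have serum, wells that lose it, and wells that lose it but receive graded amounts of steroid. Wash all alike and equalize the solvent.

Read both isotypes at 96 hours. Cells can carry IgE made by their neighbors, so give them one minute in 0.1% trypsin, followed by cold serum, before fixation and intracellular staining.

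Subtract the unsupplemented IgE percentage from both the supplemented and the always-serum percentages, then divide the first difference by the second. Select a dose that brings this ratio near one. Overshoot is possible, and dexamethasone may also increase IgG1 a little and promote plasmablast-like gene expression.

Verify the explanation in both directions. Nontoxic mifepristone pulses in complete medium should reduce IgE but spare IgG1, whereas dexamethasone should selectively elevate epsilon germline transcripts.

Now compare drug and vehicle at one shared steroid dose. If mechanism matters, repeat the pair without steroid, since some drugs, including IκB kinase inhibitors, block its contribution.

This advice rests on mouse cultures in 15% serum. Do not extend it to human cells or baseline IgE in animals.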